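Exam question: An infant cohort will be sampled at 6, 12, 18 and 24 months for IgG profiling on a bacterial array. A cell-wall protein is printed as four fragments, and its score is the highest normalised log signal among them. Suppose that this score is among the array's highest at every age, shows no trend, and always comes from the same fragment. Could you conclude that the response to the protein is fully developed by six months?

Model answer: Although four measurements enter the score, the same one is selected every time, so the other three never contribute. Whenever a summary works like this, the unselected values are free to do anything short of overtaking the winner. Its stability says nothing about theirs.

The winning fragment here is bright from the outset and could be at a biological plateau or the detection ceiling. Its constant identity rules out artefacts from switching between fragments, but is just what masking would produce. Infants could be acquiring antibodies to the rest of the protein throughout their second year, so the conclusion is unsupported and may understate development.

The proper test is whether the fragments change together. For each infant, calculate Pearson correlations across ages for all six fragment pairs, then average over pairs and infants. A real antigen should generally beat the unreactive proteins. Next, plot each fragment against age and examine raw intensities, since flatness alone does not prove saturation.

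If the plots reveal a stationary top fragment with others rising beneath it, retain that fragment and replace the maximum with the mean of all four log signals. A rise of d in the other three then appears as 3d/4 instead of zero.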